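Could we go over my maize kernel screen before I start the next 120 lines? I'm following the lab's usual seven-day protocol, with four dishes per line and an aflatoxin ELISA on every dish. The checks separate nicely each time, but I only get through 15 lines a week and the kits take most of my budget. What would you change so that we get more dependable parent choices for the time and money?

I'd screen in two stages and pool dishes for the ELISA. Your checks show that the assay works, but four dishes in one run spend too much on obvious losers and tell you nothing about repeatability between runs.

First, run all 120 lines with two dishes each, keeping the seven days. Grind each pair together thoroughly and run one ELISA. If dish handling is your limit, that gives 30 lines a week. Randomise positions, keep replicated, unpooled checks in every run, and compare log toxin values adjusted for run.

Then retest the best 24 or so in two separate runs, again with two pooled dishes, ideally using seed from another season or site because growing conditions affect kernel resistance. Altogether that takes about six weeks and 168 ELISAs, against eight weeks and 480, excluding checks and standards, and every candidate parent gets tested three times.

Spend some of the savings running finalists twice at 31°C and 35°C side by side, especially if harvest or storage is hot. Resistance can vanish at 35°C while the fungus still makes abundant toxin, though how commonly is uncertain. Favour lines that stay low at both, and don't discard a hot run just because the checks converge.

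Before switching, pool some leftover ground samples and check that they match their dish averages. Freeze samples until you can fill a plate, and save extract for anything needing further dilution. If money is still tight, drop the most heavily moulded lines without an ELISA, provided your old data show that mould tracks toxin. Never select on appearance alone.

Confirm the final five to eight in inoculated field plots, making provisional crosses meanwhile to save a season.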